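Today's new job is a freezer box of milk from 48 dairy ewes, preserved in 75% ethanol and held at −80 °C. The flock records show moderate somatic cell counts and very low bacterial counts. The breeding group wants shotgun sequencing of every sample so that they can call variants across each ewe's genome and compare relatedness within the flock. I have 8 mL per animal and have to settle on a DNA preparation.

The usual preparation is total DNA extraction, and its weakness in milk is that typically over 95% of the reads come from the animal. That matters when the target is a scarce bacterium. For such a job I would pilot selective host lysis, which can still work on milk stored in ethanol.

Here, though, the breeders want the ewes' own genomes. The sheep reads are the data, and depletion would digest the very DNA I need. Total extraction is right, and I will do it in the normal way.

1. I will thaw and mix each sample and take 4 mL, equal to 1 mL of milk, leaving the rest in reserve.
2. I will pellet the cells, remove the fat and ethanol thoroughly, and wash the pellet in PBS.
3. I will digest with proteinase K and purify with a standard animal genomic DNA kit, including a blank in each batch.
4. I will check yield and fragment size on a few samples before doing the whole box. These should include the ewes with the lowest cell counts, since they are the likeliest to fall short.
5. I will make libraries with a kit suited to those yields and run them shallowly to measure mapping and duplication rates.
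6. I will calculate the bases to order as genome size times desired coverage, divided by the usable fraction of the data. The sheep genome is roughly 2.7 Gb, so tenfold coverage takes about 27 Gb of usable sequence per ewe.
7. I will map to the sheep reference, mark duplicates, call variants jointly, and filter on quality, depth and missingness before estimating relatedness.

The few bacterial reads should mostly fail to map and need no treatment at the bench. If a ewe gives too little DNA, I will extract her reserve and combine the two preparations.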